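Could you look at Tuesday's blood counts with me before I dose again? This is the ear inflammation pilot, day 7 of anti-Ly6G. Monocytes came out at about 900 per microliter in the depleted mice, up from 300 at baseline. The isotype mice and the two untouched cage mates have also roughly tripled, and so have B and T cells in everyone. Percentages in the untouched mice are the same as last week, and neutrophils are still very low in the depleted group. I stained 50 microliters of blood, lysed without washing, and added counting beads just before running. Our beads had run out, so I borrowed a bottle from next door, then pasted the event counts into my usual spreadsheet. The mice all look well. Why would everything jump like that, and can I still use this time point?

The borrowed beads are almost certainly responsible, and you can probably rescue the time point. When B cells, T cells and monocytes all triple, even in untouched mice with unchanged percentages, it points to a shared multiplier in the calculation.

I'd check these in order:

1. Your spreadsheet probably still has the old bead concentration. Beads a third as concentrated would inflate every count threefold. Get the lot's concentration from the bottle, check the units, and recalculate: cells per microliter = (cell events / bead events) × (total beads added / 50). Total beads means concentration times the volume you actually pipetted.
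2. The beads may have settled. If the labels are similar, poor mixing by you or an earlier user could have left too few in each tube. Vortex for 30 seconds and reverse pipette next time.
3. Your gate or threshold may be missing beads, since brands differ in size and brightness. Look at the ungated data on two fluorescence channels. You can redraw a gate, but events below the acquisition threshold are lost.

If the corrected counts put the untouched mice near baseline, keep the time point and record the correction. Otherwise, run one blood sample with both the borrowed beads and a fresh bottle at Tuesday's settings to look for a consistent difference. Failing that, report Tuesday as percentages of CD45-positive cells or neutrophil to T cell ratios, which don't depend on beads. I wouldn't rescale using just two untouched mice.

I'd go ahead and dose on schedule. The mice look well, neutrophils are low even with inflated counts, and a threefold correction returns monocytes to about 300. Just make sure you aren't identifying neutrophils by surface Ly6G alone, because the injected antibody masks it. CD11b-positive, Ly6C-intermediate cells with high side scatter make a good cross-check, especially around day 7, when depletion often starts slipping.

Photograph the label before returning the bottle, and give bead lot and concentration their own spreadsheet columns.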